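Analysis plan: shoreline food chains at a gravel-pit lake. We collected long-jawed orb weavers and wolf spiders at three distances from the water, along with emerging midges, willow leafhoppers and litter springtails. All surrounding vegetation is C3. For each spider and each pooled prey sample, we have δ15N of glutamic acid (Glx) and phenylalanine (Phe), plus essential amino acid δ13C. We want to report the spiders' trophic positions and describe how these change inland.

The predators here are spiders, which appear to widen the Glx−Phe difference by only about 1.9‰ over their food. The standard equation expects 7.6‰ at every step and would place them about 0.75 of a level too low. Dividing everything by 1.9 would also fail, because lower steps fractionate normally. We will therefore count the spider's step separately.

1. We will calculate Δ = δ15N_Glx − δ15N_Phe for every sample.

2. We will estimate each sample's algal protein fraction, f, from essential amino acid δ13C, counting any litter-derived share of the midges as terrestrial. An error of 0.1 in f moves trophic position (TP) by about 0.15.

3. We will set the producer baseline as β_mix = 3.4f − 8.4(1 − f).

4. For spiders, we will use **TP = 2 + (Δ − β_mix − 1.89)/7.64**.

5. For prey, we will use TP = 1 + (Δ − β_mix)/7.64, with their own f. We will not tune β to put prey at 2, since that would erase real omnivory and microbial steps.

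6. Within each of the algal, plant and litter channels, we will subtract the lowest prey's Δ from the spiders' Δ. This gives a noisy upper bound on spider enrichment, and values well below 7.6‰ argue against the usual constant.

7. We will propagate errors in f and the measurements, along with standard deviations of 1.39‰ for spider enrichment, 0.6‰ for ordinary enrichment, 0.9‰ for algal β and 1.6‰ for plant β.

8. We will check that spiders sit about one level above their diet-weighted prey.

Evidence for 1.89‰ is thin, especially in web builders, so step 6 matters. Another value would shift all spiders equally and leave the inland trend intact. Where spiders eat other spiders, our estimates will still run low.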